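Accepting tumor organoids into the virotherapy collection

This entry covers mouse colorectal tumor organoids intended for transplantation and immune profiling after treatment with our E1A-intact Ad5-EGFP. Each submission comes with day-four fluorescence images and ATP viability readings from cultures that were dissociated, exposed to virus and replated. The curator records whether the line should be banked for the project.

Most people would first bank whatever glows or dies, but that misses infections that stall early.

1. Expose cells to 0, 10, 100 and 1,000 PFU each, including permissive human cells to validate the assay.
2. Wash and harvest one sample immediately to reveal carryover.
3. Probe E1A at 24 and 48 hours, because it can appear without EGFP.
4. Bank every line with new E1A, since dark cells may still raise MHC I and CD80 and respond in vivo. Reject only top-dose negatives with working controls.
5. Confirm responses in mice, because applying this to organoids is an extrapolation.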